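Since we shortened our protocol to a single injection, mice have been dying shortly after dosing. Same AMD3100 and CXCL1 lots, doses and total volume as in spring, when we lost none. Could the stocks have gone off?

Probably not. The single injection is the likelier cause, as degraded stocks usually just lose activity. AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg can rapidly kill even wild-type mice when given together, yet be tolerated when staggered. This may not hold in every lab, so check it with the pilot below. Pause that protocol and involve your vet before dosing more mice.

Also check whether combining the drugs changed a route. If AMD3100 used to go subcutaneously and now goes intravenously with the CXCL1, that alone could explain it. The usual 5 mg/kg subcutaneous dose can be lethal as an intravenous bolus because the peak concentration is much higher. Intraperitoneal dosing can also speed absorption.

The same total volume delivered in one fast intravenous push is also harder to tolerate. Less likely is an incompatible mixture, so check its pH, look for cloudiness and recalculate both final concentrations.

I'd return to separate syringes and the spring routes, giving AMD3100 first and CXCL1 20 minutes later, or after your spring interval if that was longer. With your vet's agreement, start with two or three mice, dosed one at a time and watched continuously for an hour after CXCL1, with clear endpoints for laboured breathing, tremors or collapse. If they tolerate the same stocks, those are largely cleared. If they react, stop, replace the aliquots and diluent, test for endotoxin and arrange a prompt necropsy. To save time, stagger mice so that their waiting periods overlap.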